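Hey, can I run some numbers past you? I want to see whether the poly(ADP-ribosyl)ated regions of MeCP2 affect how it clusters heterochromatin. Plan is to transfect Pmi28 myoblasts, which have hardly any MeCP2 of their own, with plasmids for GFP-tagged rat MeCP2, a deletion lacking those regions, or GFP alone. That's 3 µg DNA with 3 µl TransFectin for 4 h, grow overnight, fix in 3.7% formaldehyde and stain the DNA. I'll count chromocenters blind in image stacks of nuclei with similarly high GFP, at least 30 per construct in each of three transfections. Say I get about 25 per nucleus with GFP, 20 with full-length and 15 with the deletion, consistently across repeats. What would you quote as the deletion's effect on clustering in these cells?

MeCP2 binds methylated satellite DNA and draws chromocenters together, so fewer spots means more clustering. The effect rises with dose, which made me consider whether plasmid expression overshoots neuronal levels. It might, but neurons are themselves very rich in MeCP2, and you're comparing constructs at matched GFP in myoblasts. High expression is shared and wouldn't explain the gap between them.

I'd quote about 25% fewer chromocenters with the deletion than with full-length MeCP2, or 15 versus 20 per nucleus. Against GFP alone, that's a 40% reduction versus 20%, so the deletion enhances clustering in these cells. Calculate the uncertainty from the three transfections, treating each as one replicate.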